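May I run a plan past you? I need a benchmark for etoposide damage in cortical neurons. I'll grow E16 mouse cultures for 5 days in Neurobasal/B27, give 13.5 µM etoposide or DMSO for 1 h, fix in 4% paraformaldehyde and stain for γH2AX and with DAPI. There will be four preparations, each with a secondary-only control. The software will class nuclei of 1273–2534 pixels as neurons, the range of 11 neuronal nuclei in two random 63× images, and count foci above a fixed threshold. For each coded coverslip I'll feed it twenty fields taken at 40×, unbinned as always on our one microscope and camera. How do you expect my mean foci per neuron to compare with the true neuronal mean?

Your mean depends on which objects pass the size gate. Neuronal and glial nuclei overlap in size, and eleven nuclei give only a rough range. On its own, that would probably cause a modest error, because E16 cultures after five days in Neurobasal/B27 are mostly neurons.

The change of objective matters much more. You defined the gate at 63× but will apply it at 40×, with the same camera and no binning. Pixel area scales with magnification squared, so each nucleus will cover (40/63)², or about 0.40, times as many pixels. Your reference neurons would measure about 510–1020 pixels, leaving even the largest below your 1273 cutoff. The gate will instead accept objects with about two and a half times the intended area. These will mainly be touching nuclei segmented as one, large glial nuclei and the occasional unusually large neuron. Neither the secondary-only controls nor agreement between preparations would reveal this.

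I therefore expect very few accepted objects, and a mean that does not represent your neurons. After etoposide it will most likely be too high, since merged nuclei pool the foci of two or three cells, and dividing glia have topoisomerase IIα and replication-associated damage as well. The size of that error depends on what gets through, so you could not correct the mean afterwards.

Rescale the gate to about 510–1020 pixels as a starting point, or preferably redefine it in square micrometres from a larger set of MAP2- or βIII-tubulin-positive cells imaged at 40×. Set the focus threshold on 40× images too, and check on a few overlays that the accepted objects are single neuronal nuclei.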